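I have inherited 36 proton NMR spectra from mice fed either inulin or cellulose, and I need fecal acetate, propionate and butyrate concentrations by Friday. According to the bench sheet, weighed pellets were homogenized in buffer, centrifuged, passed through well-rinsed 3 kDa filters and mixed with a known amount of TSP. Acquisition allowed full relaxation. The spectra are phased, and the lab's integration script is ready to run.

Can I read these window integrals as peak areas? That goes wrong when fecal water has only been centrifuged, or when feces have been extracted with methanol and chloroform. Both can leave broad signal at 1–5 ppm, probably from macromolecules. Each window then gains its width times the mean background height, even with a sharp TSP line.

These samples, however, all went through 3 kDa membranes. The large molecules were removed before acquisition, and rinsing dealt with the glycerol on the filters. Additional background subtraction has no job to do and could shave area off real peaks. I will use the script as it stands.

After my usual glance at phasing and alignment, I will integrate acetate near 1.92 ppm, propionate near 1.06 ppm and butyrate near 0.90 ppm, checking for overlapping neighbors. Each is a three-proton signal, so its tube concentration is (integral/TSP integral) × (9/3) × TSP concentration. Then I will account for dilution, buffer volume and pellet mass, and compare the diets using one value per mouse.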